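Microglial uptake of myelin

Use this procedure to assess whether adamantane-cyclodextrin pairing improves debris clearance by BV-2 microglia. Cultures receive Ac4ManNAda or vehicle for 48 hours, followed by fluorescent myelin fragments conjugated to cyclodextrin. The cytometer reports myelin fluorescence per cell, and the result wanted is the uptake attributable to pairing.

1. Feed one labeled batch conjugated and plain myelin, and subtract plain uptake to estimate pairing. Vehicle cells alone can mislead, because labeling activates RAW 264.7 macrophages, raising CD86 and F-actin to around lipopolysaccharide levels. Microglia need their own check.

2. Subtract vehicle-cell from labeled-cell uptake of plain myelin to estimate activation.

3. Without cyclodextrin, compare CD11b, CD86 and phalloidin staining after vehicle, Ac4ManNAda, amantadine (up to 800 µM) and ManNAc (fivefold the labeling dose). A response to amantadine but not ManNAc implicates adamantane. Nitric oxide testing can miss this activation.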